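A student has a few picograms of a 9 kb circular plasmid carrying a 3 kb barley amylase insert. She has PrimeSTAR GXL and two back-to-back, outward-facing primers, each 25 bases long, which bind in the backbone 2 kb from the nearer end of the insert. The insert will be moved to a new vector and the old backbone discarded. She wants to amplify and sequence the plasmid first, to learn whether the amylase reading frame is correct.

The usual approach is to amplify the circle with the outward-facing pair, and its flaw is that the product reports oligo sequence at both binding sites. We can derive whether that matters from how the product forms.

Each new strand begins with a primer, and later cycles copy that primer along with the rest of the strand. Nearly every final molecule therefore carries oligo sequence at its ends, whatever the plasmid had there. For a circle of length L and abutting primers of lengths a and b, the product is L bases long, of which L − a − b report the template. Here that is 9,000 − 25 − 25 = 8,950 bases.

When the remaining 50 matter, the remedy is an inward-facing pair with 5′ ends about 130 bp apart. With GXL, the short product does not swamp the reaction. A product of length L + 130 also forms, containing an internal copy of each primer site.

Here, however, the 50 hidden bases lie in backbone that will be discarded. Every insert base is copied from the template, so she should use the primers she has.

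1. Prepare 10 µL containing GXL buffer, 0.25 U of enzyme, 200 µM dNTPs, 0.25 µM of each primer and about a picogram of plasmid.
2. Heat at 98°C for 30 seconds. Run 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes, extending for longer if the yield is poor.
3. Purify the 9 kb band from a 0.7% agarose gel.
4. Sequence it, trim the primers and assemble the reads.
5. Map the reads back, check for abrupt depth changes that could mark deletions, and compare the insert with the intended reading frame.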